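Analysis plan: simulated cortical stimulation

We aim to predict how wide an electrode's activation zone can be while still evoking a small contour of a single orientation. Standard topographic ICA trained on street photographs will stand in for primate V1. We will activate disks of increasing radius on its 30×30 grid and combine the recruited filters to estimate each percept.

These predictions need domains in visual space, and this model's grid domains vanish there, possibly through missing global retinotopy. We will therefore first plot orientations, unsmoothed, at Gabor-fitted receptive-field centers. Neighbor similarity will be tested against orientation shuffles, both for the model and for density-matched synthetic domains with V1-like size and scatter. Scrambling alone won't refute the model, as V1's own behavior in this plot is unsettled. We will derive electrode sizes from the grid only if the synthetic map clearly beats its shuffles and the model clusters comparably.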